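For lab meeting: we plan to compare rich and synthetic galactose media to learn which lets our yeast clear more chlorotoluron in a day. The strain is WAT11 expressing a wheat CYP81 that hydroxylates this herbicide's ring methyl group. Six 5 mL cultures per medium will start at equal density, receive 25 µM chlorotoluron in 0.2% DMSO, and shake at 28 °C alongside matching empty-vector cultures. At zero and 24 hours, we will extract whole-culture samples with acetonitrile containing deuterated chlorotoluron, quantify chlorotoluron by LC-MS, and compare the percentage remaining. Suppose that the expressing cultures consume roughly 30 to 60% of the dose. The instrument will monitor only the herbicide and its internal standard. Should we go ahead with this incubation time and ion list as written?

Can I measure this activity from disappearance alone? Consumption of 30 to 60% leaves between 25 × 0.7 = 17.5 µM and 25 × 0.4 = 10 µM. Those concentrations are easy for LC-MS, and the loss is far larger than ordinary analytical error. I would need the product ion if conversion were only a few percent, but it isn't.

Could I tell the media apart? Assuming a standard deviation of five percentage points between cultures, six per medium gives a standard error on the difference of 5 × √(2/6), or about three points. A ten-point gap should usually show. With three times that scatter I could miss it, but that would call for more cultures, since another ion would not remove biological variation.

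Might the herbicide vanish without being hydroxylated? It could stick to cells, but I am extracting the whole culture. It could be lost to the vessel, the medium or native yeast metabolism, but the matching empty-vector cultures measure those losses. Rich medium could suppress ionization more than synthetic medium, but the deuterated standard corrects for that, and each culture has its own time-zero sample.

Could the product be mistaken for the parent? Hydroxylation adds 16 mass units, and even losing water in the source would leave that ion at 16 − 18 = −2 units from the parent. Its chlorine-37 form could then share the parent's nominal mass, but the more polar alcohol should elute earlier on a reversed-phase column. Further conversion of the product would not alter how much herbicide remains.

Is 24 hours too long? It would be if both media ran out of substrate, but at least 40% remains. The cultures may grow differently, induce differently or slow before the end. That would matter if I wanted activity per cell or an initial rate, but I am asking which medium clears more in a day, and those effects are part of the answer.

So would I change anything? No, I would go ahead with the 24-hour incubation and the two monitored compounds. I am confident that clearance will be measurable against the empty-vector controls, and fairly confident that a substantial difference between the media will be resolved.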